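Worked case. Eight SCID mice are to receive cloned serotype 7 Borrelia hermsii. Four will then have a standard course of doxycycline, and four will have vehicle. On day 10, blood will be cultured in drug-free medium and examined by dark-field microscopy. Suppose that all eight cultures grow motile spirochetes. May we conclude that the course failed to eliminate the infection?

The design begins with one type of cell and examines its distant descendants. Whenever a trait changes of its own accord, those descendants can be diverse even though the ancestral type has met no opposition. Indeed, day-10 cultures of B. hermsii from SCID mice are likely to hold switched variants as well as the founder, and would mislead anyone using them as single-serotype antigen.

For such a mixture to cause an error, however, the conclusion must depend on which serotypes are present. This one depends only on whether anything is alive. Dark-field microscopy reveals spirochetes whatever their surface protein, and a switched cell descends from the inoculum just as an unswitched one does. Either is a survivor.

The conclusion is therefore sound. Keep the day-10 sampling, score the cultures without serotyping, and report that the course did not clear these mice.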